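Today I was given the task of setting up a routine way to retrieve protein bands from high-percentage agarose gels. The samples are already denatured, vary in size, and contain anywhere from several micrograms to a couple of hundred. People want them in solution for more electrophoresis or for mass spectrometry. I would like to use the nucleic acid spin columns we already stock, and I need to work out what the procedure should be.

Where will I lose material? I would have guessed at binding, but the larger loss appears to come at elution. With a DNA protocol, the flow-through can look clean while the protein stays on the membrane. Oxidative crosslinking during the melt is the suspected reason. My procedure must therefore put reductant in ahead of the heat, since supplying it in the elution buffer comes too late.

I start by estimating the slice volume and adding ten volumes of 7.5 M NaI and four of 3.75 M NaCl. That makes 5 M and 1 M, which binds protein better than guanidine salts do. The gel percentage divided by 15 gives my final agarose. I want around 0.6%, as recovery suffers beyond 0.8% and needless dilution adds spins.

Next comes the essential addition, fresh DTT or β-mercaptoethanol to about 1%. I also take the pH slightly below 5, a small help for proteins under roughly 25 kDa. Only then do I heat, and no longer than dissolving requires.

I spin the solution through in batches and rinse with absolute ethanol, because watery rinses carry protein off. I elute using 0.1% SDS in 20 mM Tris, pH 8. Anyone avoiding SDS can use 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5, accepting somewhat less. Water alone will fail.

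These conditions have had little independent testing, so I will try a known load with and without thiol. Equal shares of input, desalted flow-through, rinse and eluate go on SDS-PAGE alongside input dilutions. Breakthrough means I need more salt or a lower pH, whereas protein absent throughout points to the reductant or eluent.

I must also warn users that mixtures skew slightly toward small, acidic proteins, and that this is unsuitable for ordinary polyacrylamide or for preserving activity or disulfides.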